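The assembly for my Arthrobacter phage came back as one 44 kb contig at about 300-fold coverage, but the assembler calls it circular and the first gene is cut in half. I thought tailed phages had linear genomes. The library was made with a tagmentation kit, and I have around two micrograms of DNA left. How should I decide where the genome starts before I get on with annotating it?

Your assembly is almost certainly fine. The packaged DNA is linear, but terminal repeats, circular permutation or annealed cohesive ends can all produce a circular assembly, which the assembler opens arbitrarily. That explains the split gene. First remove any duplicated overlap at the contig ends and check that reads map cleanly across the join.

Next, BLAST the contig against PhagesDB and GenBank. A close Arthrobacter relative with established ends is your quickest guide to their type and position. Also find the terminase genes, since cos and pac sites often lie just upstream of the small subunit. Do not rely on PhageTerm here, because tagmentation misses the physical ends it needs. A block of roughly doubled coverage can still suggest a direct terminal repeat.

If you have candidate ends, confirm them by Sanger sequencing directly from the genomic DNA, with outward-facing primers about 150 to 250 bases from each. The traces should stop abruptly at true ends, often with an extra untemplated A. Comparing them with the joined sequence defines the overhang or repeat. Ask the facility how much template it needs first, as two reactions could use most of your DNA.

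If there are no good candidates, spend 100 to 200 ng on a mechanically sheared, ligation-based library and run PhageTerm on that. Alternatively, digest about 400 ng with an enzyme predicted to give well-separated bands, heat it to 75 to 80 °C for ten minutes, and cool half on ice and half slowly. Two fragments that join on slow cooling indicate cohesive ends, while a faint extra band suggests headful packaging from a pac site.

For defined ends, start at the physical left end, with the structural genes running rightwards. For a permuted genome, or one with unresolved ends, start at or just upstream of the small terminase gene without splitting anything, and report that as a convention. Remap the reads after rotating, then annotate.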